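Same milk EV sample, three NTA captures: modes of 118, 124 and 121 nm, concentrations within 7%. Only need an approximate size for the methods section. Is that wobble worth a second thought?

No, that's good repeatability for NTA, for both size and concentration. You can write "The modal particle diameter was 121 ± 3 nm by nanoparticle tracking analysis (mean ± SD of three captures of one sample)." Add the instrument, software version, dilution, camera level and detection threshold, and you're done.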